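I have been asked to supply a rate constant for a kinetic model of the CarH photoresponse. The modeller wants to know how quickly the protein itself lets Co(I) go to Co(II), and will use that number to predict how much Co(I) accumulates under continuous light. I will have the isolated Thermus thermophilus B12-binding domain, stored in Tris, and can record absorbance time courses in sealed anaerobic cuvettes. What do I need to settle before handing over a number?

These traces arise when light generates Co(I), which then converts to Co(II) at a rate that depends on the solution as well as the protein. For this domain, conversion is faster in Tris than in phosphate, and wild type finishes in roughly an hour in Tris at room temperature. If I fit that curve and call it intrinsic, the model will clear Co(I) too quickly to represent how long it can last. Excellent replicates would never warn me, and blaming residual oxygen would overlook the buffer.

So my first job is a thorough exchange into phosphate, before any light reaches the sample. I will try 50 mM sodium phosphate with 100 mM NaCl at pH 7.5, although nobody has optimised that mixture. I will then illuminate anaerobically and fit the loss at 388 nm, checking that Co(II) grows at 475 nm.

Co(I) will still decay, so this constant also belongs to its conditions. I will give the modeller the phosphate value, labelled with buffer, concentration, pH and temperature.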